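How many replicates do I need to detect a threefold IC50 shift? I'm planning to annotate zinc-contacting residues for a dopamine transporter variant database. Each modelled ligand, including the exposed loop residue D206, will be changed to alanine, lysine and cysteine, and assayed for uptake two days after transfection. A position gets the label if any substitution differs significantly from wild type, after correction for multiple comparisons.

Best answer: The sample size depends on your scoring rule, which lets any one replacement establish what the native residue does. Replacements bring properties of their own. A charge can be felt from some way off, and a new metal-binding group can form a bond that never existed before. These effects are reproducible, so extra replicates only make you likelier to award the wrong label.

D206 could well pass that way. Alanine can leave inhibition untouched while lysine gives about the shift you're powering for, and cysteine a larger one. Yet a zinc-bound structure puts D206 nearly 15 Å from the metal and D191 in the site. That is only one conformation, but it outweighs a modelled loop. Your database would probably list a false contact.

Change the rule so that a silent alanine means "contact in doubt", regardless of modest lysine or cysteine effects. Don't write "excluded", because some sites tolerate losing a ligand. Use pilot estimates of day-to-day scatter in log IC50 to choose enough independent transfections to tell an unchanged alanine mutant from a threefold shift, and confirm surface expression. Since labs don't all agree here, check for yourself by comparing D191 and D206 mutants and measuring both distances in the available structures. Reserve "zinc-contacting" for positions with structural support.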